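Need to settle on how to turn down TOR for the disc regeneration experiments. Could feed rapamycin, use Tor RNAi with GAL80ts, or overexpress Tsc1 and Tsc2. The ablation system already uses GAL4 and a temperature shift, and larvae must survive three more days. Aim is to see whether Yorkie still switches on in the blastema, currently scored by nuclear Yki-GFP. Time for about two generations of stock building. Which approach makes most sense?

Feed rapamycin, and change your Yorkie readout. In the wing pouch, TOR inhibition can make Yorkie more nuclear while its target binding and output fall, so Yki-GFP could look switched on when it isn't. Whether a blastema does this is uncertain, so measure transcription too.

Both genetic options would share the ablation system's GAL4 and temperature control, so they'd act mainly in the cells you're killing and shut off during recovery. The drug also needs no new stocks.

1. Pilot 1, 10 and 50 µM in food against matched ethanol vehicle. Choose the lowest dose that clearly reduces phospho-S6 staining in discs and allows three days' survival.
2. Transfer larvae at the end of ablation, so the drug doesn't alter the initial injury. Blue food dye confirms they're eating.
3. Compare ablated and unablated larvae, each with and without drug, at 24, 48 and 72 hours. Aim for 15 discs per group across three runs, and record stage because rapamycin delays development.
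4. Use your two generations to bring in a Yorkie-responsive diap1 enhancer reporter and, in parallel, fj-lacZ or ex-lacZ. Alone, ex-lacZ can miss mild TOR inhibition. Check that yki RNAi lowers them, and score nuclear to cytoplasmic Yki-GFP only alongside them. For a stopgap, use diap1 HCR, since DIAP1 protein also changes independently of Yorkie.

Rapamycin acts on the whole larva and inhibits TORC1 incompletely. If the drug is poorly tolerated or you want genetic support, try Tor heterozygotes, though the effect may be mild. To show a disc-autonomous requirement later, drive Tsc1 and Tsc2 with GAL4 alongside a LexA-based ablation system, which will probably take more than two generations.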